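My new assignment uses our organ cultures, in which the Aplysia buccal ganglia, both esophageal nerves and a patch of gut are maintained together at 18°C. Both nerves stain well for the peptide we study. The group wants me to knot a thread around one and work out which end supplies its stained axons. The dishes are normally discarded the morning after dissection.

I need these cultures to last longer. Overnight transport may produce no visible accumulation, and in living animals near 15°C, disconnected fibers take about three days to fade. That thinly supported timing may not hold in a warmer dish, so I will fix separate cultures on days two, three and five.

I will look for a segment that stains more weakly than the untied nerve, provided that control stays healthy. The source should lie mostly at the opposite end. If both segments look normal, my question remains open.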